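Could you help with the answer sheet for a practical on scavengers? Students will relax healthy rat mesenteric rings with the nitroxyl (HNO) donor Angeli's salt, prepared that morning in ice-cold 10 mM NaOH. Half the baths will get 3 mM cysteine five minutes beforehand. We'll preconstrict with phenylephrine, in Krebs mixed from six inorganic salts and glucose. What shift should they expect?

Angeli's salt is known for decomposing, but your fresh, cold, alkaline stock covers that.

Your demonstration does assume that a reactive molecule keeps its identity in the bath until it is caught. Where trace contaminants can change it into another active one, the response may survive the scavenger. Here, stray copper probably turns HNO into nitric oxide, which cysteine doesn't block, so your class could decide that an HNO donor works without HNO.

Be prepared for no discernible shift. In these arteries, without a chelator, even millimolar cysteine added minutes earlier can fail, and EDTA restores its effect. Don't borrow an expected value from diabetic vessels, which can show inhibition in that same buffer.

Put about 26 µM EDTA in all the Krebs, and rehearse with healthy rings to confirm that it suffices. Have students record full curves. On the sheet, accept either a rightward shift or a reduced maximum as inhibition that supports, but doesn't prove, HNO involvement.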